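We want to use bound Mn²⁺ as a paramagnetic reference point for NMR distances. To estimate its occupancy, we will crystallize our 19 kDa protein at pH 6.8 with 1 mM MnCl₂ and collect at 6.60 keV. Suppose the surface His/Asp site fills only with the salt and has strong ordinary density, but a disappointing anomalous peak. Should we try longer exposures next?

You are treating a full site as full of the thing you added. When that thing binds weakly, an unnoticed competitor can supply much of the density, probably by making up in affinity what it lacks in concentration.

Zinc from labware or the protein would fit your scenario. It has slightly more electrons than manganese but about a quarter of the anomalous signal at 6.60 keV. It is also diamagnetic, so counting it as manganese would exaggerate how much protein carries your probe.

Longer exposures at that energy cannot exclude this, because even a site that depends on MnCl₂ may hold mostly zinc. Instead, record fluorescence at about 12 keV from crystals with and without the salt. On one crystal, collect low-dose pairs at 6.50/6.60 and 9.60/9.70 keV, and across the edge of any other metal found. Normalize to ordered sulfurs and fit the occupancies together. If both edges show jumps, count only the manganese fraction, as a rough estimate for the crystal.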